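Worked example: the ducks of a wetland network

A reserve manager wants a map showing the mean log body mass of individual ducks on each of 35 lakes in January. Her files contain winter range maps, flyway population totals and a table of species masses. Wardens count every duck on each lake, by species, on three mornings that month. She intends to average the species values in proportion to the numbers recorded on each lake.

Her calculation is the right one. Weighting causes trouble when local numbers are unknown and a substitute, such as total population divided by range area, takes their place. Such a substitute can give most of the weight to locally scarce species, and a plain average over species then often does better. Here the wardens have counted every lake to be mapped, in the season of interest, so the weights are measurements of the communities themselves.

For each lake, average each species' three counts to obtain n, including zeros for mornings when it was absent. Let t be the logarithm of its body mass, and calculate Σnt/Σn. Back-transforming gives the geometric mean mass of the ducks present. Repeat the calculation for each morning separately to show how much the movement of flocks affects the answer.

The range maps and flyway totals are not needed. Giving all species the same weight would discard useful information, since a lake crowded with teal and holding a few mallards would receive the same value as one with those numbers reversed.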